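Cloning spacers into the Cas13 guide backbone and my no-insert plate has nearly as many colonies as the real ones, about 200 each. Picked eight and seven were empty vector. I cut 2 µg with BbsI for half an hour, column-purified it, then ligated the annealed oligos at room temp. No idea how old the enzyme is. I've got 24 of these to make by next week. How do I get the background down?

Your background is most likely uncut or singly cut vector, since half an hour with doubtful BbsI is marginal and a column removes neither. Buy fresh BbsI-HF and switch to one-pot Golden Gate, which recuts empty vector as it forms. This works provided the insert destroys the sites and your spacers contain none.

For each 20 µl reaction, use 50 ng of uncut backbone, 1 µl of annealed oligos at about 0.1 µM, 10 units of BbsI-HF and 400 cohesive-end units of T4 ligase in fresh ligase buffer. Run 25 cycles of five minutes each at 37°C and 16°C, then ten minutes at 60°C. Add another 0.5 µl of BbsI for 30 minutes at 37°C to clear leftovers, and transform 2 µl.

If you prefer ordinary ligation, cut 2 µg with 20 units of fresh enzyme for two to three hours and gel-purify the linear band, which should cover all 24. Phosphatase helps against religation, but only use it if you phosphorylate the oligos.

While the enzyme ships, run your old digest beside uncut plasmid. Remaining supercoiled DNA confirms poor cutting, although a linear band can hide single cuts. Check your oligo overhangs against the map too, and sequence that eighth clone.

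Make all 24 from one master mix with a no-insert control. Once that plate is nearly bare, two colonies per guide should do.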